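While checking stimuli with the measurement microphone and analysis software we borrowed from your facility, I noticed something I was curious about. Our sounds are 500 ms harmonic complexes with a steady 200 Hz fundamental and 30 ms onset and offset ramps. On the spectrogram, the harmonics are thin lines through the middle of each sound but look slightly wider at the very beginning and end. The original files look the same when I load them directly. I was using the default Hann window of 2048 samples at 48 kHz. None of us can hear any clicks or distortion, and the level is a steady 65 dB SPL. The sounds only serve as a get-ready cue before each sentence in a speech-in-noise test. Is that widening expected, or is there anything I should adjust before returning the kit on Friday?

Yes, that widening is expected, and there is nothing to adjust. A sound whose amplitude is changing occupies a slightly broader band of frequencies than a steady one, so each harmonic spreads a little during the ramps. Your 2048 sample window also spans about 43 ms, longer than the 30 ms ramps, so frames at either end capture only a short stretch of sound and draw wider lines.

Seeing the same pattern in the original files shows that it does not come from your playback system or the microphone. Ramps of 30 ms are ample for avoiding clicks, and this small spread has no bearing on a get-ready cue.

If you are curious, try a 4096 sample window. The lines will become thinner in the middle, while the widening at the ends will extend over a longer time.

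Before Friday, it is worth keeping a record for your methods section:

- Save one microphone recording and a spectrogram in formats you can open without the borrowed software.
- Note the 65 dB SPL reading, its frequency weighting, the microphone position and your volume settings, so that you can restore the setup later.

You can then return the kit and use the sounds as they are.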